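Dear student,

When is a second measurement really a second opinion? Physiologists estimate muscle oxygen by shining near-infrared light through the skin and collecting it at shorter and longer distances. Matching readings seem to show that overlying fat doesn't matter. But both paths cross the fat, and both probably understate the fall during exercise. Whatever two tests have in common goes untested by their agreement. Now to your project.

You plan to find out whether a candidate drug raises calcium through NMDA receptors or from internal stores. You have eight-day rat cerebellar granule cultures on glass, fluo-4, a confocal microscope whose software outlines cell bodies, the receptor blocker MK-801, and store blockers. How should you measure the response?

Left to the software, both blockers would be judged in one small region, and anything outside it would escape both tests. The outline is your version of the shared light path, although it omits signal where fat dilutes it. In granule cells, the somatic rise can ignore MK-801 and vanish under store blockade despite substantial NMDA receptor influx, probably in neurites. You would wrongly credit stores alone.

So draw separate masks for somata, neurites and all cellular area, and confirm that each detects an NMDA response. Test several drug concentrations with no blocker, 0.5 µM MK-801, store blockade, and both. Check any negative by adding ⁴⁵Ca with the drug for ten minutes, subtracting blocker-only controls. Evoked uptake that MK-801 prevents implicates the receptors, whatever the cell bodies show.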